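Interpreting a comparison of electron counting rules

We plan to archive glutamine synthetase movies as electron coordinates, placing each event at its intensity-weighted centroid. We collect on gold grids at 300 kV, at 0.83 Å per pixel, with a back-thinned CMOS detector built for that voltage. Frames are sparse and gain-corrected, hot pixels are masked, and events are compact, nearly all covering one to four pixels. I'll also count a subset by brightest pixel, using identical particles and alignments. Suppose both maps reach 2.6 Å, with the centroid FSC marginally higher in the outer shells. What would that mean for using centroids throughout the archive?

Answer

Start with how large a difference you could expect. At 0.83 Å per pixel, Nyquist is 1.66 Å, so 2.6 Å sits at about 64% of that frequency. Snapping an event to a pixel center adds roughly 0.29 pixel of error per axis, or 0.24 Å. Treated as blur, that amounts to a B factor of about 5 Å², against an overall value typically between 50 and 150. Centroids can recover only part of this, since single-pixel events get the same position under either rule. The same nominal resolution with a slight outer-shell advantage is just what you would predict.

The main physical reason to distrust a centroid is that an electron can wander through the sensor and deposit much of its energy far from where it entered. That matters with thick sensors or lower voltages. At 300 kV in a back-thinned chip, with nearly all events covering one to four pixels, there is very little track to drag the estimate away.

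Merged events could also mislead it, because two electrons would become one coordinate between them. Your frames are sparse, though, and brightest-pixel counting would lose an electron in those cases too. Uneven gain and hot pixels could pull positions toward fixed sites, but you have dealt with both. Gold changes how many electrons reach parts of the image without materially changing their energy or footprint.

As for the comparison itself, sharing particles and alignments removes most of the processing variation. It might slightly favor whichever version supplied the alignments, so I wouldn't advertise a marginal FSC gain as proof of superiority. But both versions contain the same electrons, displaced by fractions of a pixel, and that bias is unlikely to conceal a meaningful loss.

I would read your result as showing that centroids are at least as good here, and probably slightly better. I'm confident enough in that to use them throughout the archive as planned.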